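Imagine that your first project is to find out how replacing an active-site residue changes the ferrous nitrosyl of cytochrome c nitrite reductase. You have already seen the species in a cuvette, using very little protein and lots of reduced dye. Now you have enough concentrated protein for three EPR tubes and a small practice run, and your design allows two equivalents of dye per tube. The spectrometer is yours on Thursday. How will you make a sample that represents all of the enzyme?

You might simply mix in nitrite and dye and freeze, but expect to miss half or more of your signal. This kind of nitrosyl can leak NO. In your cuvette, surplus dye kept replacing it. In your tube, turnover uses up the dye. So the most useful thing you can do is flood the reduced sample with NO from a donor, which drives the leak backward.

You also need patience. The wild type is done in seconds, but a variant can take over an hour, probably because reduction is unfavorable until the proximal ligand slowly lets go. The fraction completed is 1 − 2^(−t/t½). If your half-life is half an hour, ten minutes buys you a fifth.

Here is what you do. Dissolve diethylamine NONOate, or DEANO, at 20 mM in anaerobic dilute NaOH. Keep it at pH 11 or higher, because neutralizing it releases the NO. Next, mix 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate in anaerobic 50 mM HEPES, pH 7. Wait 30 minutes and freeze a control. Give the rest thirty equivalents of DEANO, which is 1.8 mM, allowing for dilution. Cap it, wait 60 minutes, and freeze without admitting air.

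Those numbers haven't been optimized, so practice first at the same ratios with 10 µM enzyme in a capped 1 mm cuvette. Watch the heme absorbance rise at 375–380 nm and fall near 410, and take the plateau after donor addition as your freezing time. Don't time it by the dye, which also reports turnover.

On Thursday, doubly integrate against Cu-EDTA near 100 K at nonsaturating power. You want about one spin per active site, with much the same shape as your weaker control. A sharp triplet at g = 2.01 and a broad feature near 2.07 mean five-coordinate nitrosyl. Simulate any six-coordinate component too, since donor can change the mixture. And remember that your product may lie off the catalytic cycle.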